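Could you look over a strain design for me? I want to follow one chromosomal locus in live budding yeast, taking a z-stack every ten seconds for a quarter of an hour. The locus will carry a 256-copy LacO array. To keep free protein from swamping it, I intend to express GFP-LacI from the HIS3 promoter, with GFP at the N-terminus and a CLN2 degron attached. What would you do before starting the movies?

First, rebuild the label as degron-free GFP-LacI under the weak REV1 promoter. This matters more than any adjustment at the microscope. Your present design would deliver a dark nucleus, but its spots would be some 15-fold fainter than the rebuilt version's, with practically no advantage in background. Compensating with more light would cost you bleaching over so many stacks. Next, integrate the new construct into your array strain and pick a few transformants. Finally, find the lowest illumination that shows the locus throughout a movie, and record your series at that setting.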